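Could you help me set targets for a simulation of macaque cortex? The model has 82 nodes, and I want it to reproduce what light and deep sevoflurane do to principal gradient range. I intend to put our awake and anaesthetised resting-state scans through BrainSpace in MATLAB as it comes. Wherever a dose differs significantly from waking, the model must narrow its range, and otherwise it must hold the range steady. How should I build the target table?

Build the table under four embedding settings, naming the primary one before you start. With alpha fixed at 0.5, use the normalized angle kernel at 10% density (the default), 50% and 90%, and the cosine kernel at 10%.

Your present rule could penalise a model for narrowing when it should. At this resolution in macaques, the defaults detect neither sevoflurane dose. Higher density detects narrowing at the deep dose, and cosine detects it at both. Moving alpha to 0.1 or 0.9 changes no conclusions.

For each dose and setting, tabulate the within-animal difference from waking divided by the scan-to-scan standard deviation. Check motion, and check whether the graphs are close to breaking into pieces. The extra detections probably reflect better sensitivity, but similar effects can land on opposite sides of a significance cutoff. Promote an alternative for future datasets only if its effects are consistently larger, with the same sign, in still, well-connected scans.

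Publish all four columns, process simulated data identically for each, and drop the requirement for a steady range wherever the columns disagree.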